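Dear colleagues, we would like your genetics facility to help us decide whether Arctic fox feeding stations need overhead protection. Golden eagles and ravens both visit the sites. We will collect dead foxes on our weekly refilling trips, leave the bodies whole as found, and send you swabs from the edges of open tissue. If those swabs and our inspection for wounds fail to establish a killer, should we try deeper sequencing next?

We would try something else first. Both of your tests sample a surface that later visitors rework, and greater sensitivity cannot recover what they have taken away. After birds have fed, an exposed edge may lie far from the original injury. More sequencing could simply tell you who ate there, leaving real eagle kills unrecognised and the case for protection too weak.

A more sheltered place may still hold something. Foxes killed by eagles sometimes have feathers in the mouth, probably because they bite during the attack, and these can remain when the wounds have been eaten. The evidence is limited, and an empty mouth doesn't clear the eagle.

Build this into collection now, since it should precede moving the head. Note whether the jaws are closed, open them, and examine the teeth, cheeks, tongue and throat. Photograph feathers, remove them with clean forceps and send them to us dry, apart from any picked up nearby. After swabbing, skin the back of the neck and shoulders for punctures with hemorrhage, however sound the skull appears. Don't take severed ribs as proof of a mammal, because eagles cut them when feeding. If we identify eagle feathers from the mouth and nothing suggests another killer, record probable eagle predation.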